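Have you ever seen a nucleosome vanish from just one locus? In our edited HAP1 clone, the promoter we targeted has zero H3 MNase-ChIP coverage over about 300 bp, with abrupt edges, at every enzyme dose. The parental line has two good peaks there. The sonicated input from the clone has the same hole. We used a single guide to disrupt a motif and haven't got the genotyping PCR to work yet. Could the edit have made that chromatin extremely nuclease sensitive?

That DNA is almost certainly missing from your clone, most likely through a deletion of about 300 bp. Nuclease sensitivity wouldn't leave a hole in sonicated input, and it should vary with MNase dose. A single guide can produce deletions this large, and HAP1 is near-haploid, so one event can remove all coverage. Losing a primer site would also explain your failed PCR.

The quickest check is in the reads you already have. Open the clone's input in IGV with soft-clipped bases shown, and confirm that the hole includes or abuts the cut site. Look for clipped reads at both edges and pairs spanning the gap with inserts about 300 bp too long. If you aligned end to end or kept only proper pairs, realign with BWA-MEM without filtering. Split reads may give you the exact junction.

Then place new primers about 500 bp outside each edge, in sequence that still has coverage, and run parental DNA alongside. Expect about 1.3 kb from the parent and 1 kb from the clone, and Sanger sequence the product. Promoters are often GC-rich, so 3 to 5% DMSO or 1 M betaine may help. An amplicon inside the hole should work only in the parent.

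If only the parent gives a flanking product, the deletion probably comes with an insertion or rearrangement. See whether the clipped sequence matches your Cas9 plasmid or another locus, then try long-range PCR and nanopore sequencing.

This clone can't isolate the motif's role, because it has also lost about two nucleosomes' worth of promoter. Screen more clones with the wider primers and keep two or three independent ones with small indels in the motif. If those are scarce, substitute the motif using an oligo donor or base editor, which also preserves promoter spacing. Genotype and check ploidy before the next ChIP, since HAP1 readily becomes diploid and a normal-looking band can hide a deleted second allele.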